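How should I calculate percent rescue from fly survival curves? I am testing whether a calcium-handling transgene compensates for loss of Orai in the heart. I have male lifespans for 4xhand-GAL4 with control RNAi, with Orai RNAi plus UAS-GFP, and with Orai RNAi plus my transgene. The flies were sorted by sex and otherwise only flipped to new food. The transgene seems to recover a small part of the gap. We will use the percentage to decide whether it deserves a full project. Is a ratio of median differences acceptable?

A ratio is fine, but your denominator probably includes deaths unrelated to the heart. Driving Orai or Stim RNAi with 4xhand-GAL4 also produces torn or blistered wings, likely because hand is expressed in the accessory pumps called wing hearts. Affected flies may get caught on food or vial walls, whereas your RNAi controls have sound wings. Expect a deficit around 2.5 times its wingless size. A transgene that repairs only the heart could look feeble, and one that repairs only wings could look impressive.

Rerun the experiment with wings removed from all three genotypes.

1. Gather adults on the day they eclose and call that day zero, as knockdowns can lag by about a day. Separate the sexes and tally wing defects without excluding anyone, since choosing good wings may select weak knockdown.
2. On day zero, use fine spring scissors to take off both wings near the hinge, however normal they look. Keep CO₂ brief and equal, and spare the halteres, legs and thorax.
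3. Once they recover, house at most ten per vial at 25 °C. Flip and count deaths every three days, noting stuck flies.
4. Set up three or more independent cohorts of roughly 30 per genotype, adding cohorts if they disagree widely.
5. Obtain each cohort's wingless Kaplan–Meier medians for control (C), knockdown (K) and rescue (R). The deficit is C − K, and percent rescue is 100 × (R − K)/(C − K).
6. Carry unclipped groups in parallel. Subtracting C − K from their deficit estimates what the wings add.
7. Repeat with tinC-GAL4, which leaves wings unharmed, and look for a similar deficit and rescue. Measure contractility as well. Earlier death with the driver that impairs the heart less suggests a noncardiac cause.

Do not just rescale your existing data. The factor is based on sparse evidence in males, and the trapping mechanism is inferred. Clipping also cannot rule out other tissues expressing the driver.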